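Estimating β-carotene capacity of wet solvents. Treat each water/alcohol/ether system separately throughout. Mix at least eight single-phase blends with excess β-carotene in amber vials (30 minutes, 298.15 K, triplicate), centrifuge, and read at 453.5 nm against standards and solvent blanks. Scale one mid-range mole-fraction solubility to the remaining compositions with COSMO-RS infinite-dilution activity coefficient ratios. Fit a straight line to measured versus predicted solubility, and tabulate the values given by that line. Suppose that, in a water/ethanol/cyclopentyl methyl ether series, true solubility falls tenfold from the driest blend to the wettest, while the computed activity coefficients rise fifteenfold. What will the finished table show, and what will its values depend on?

Let's write down what happens to the numbers. For each blend, our predicted solubility is the reference solubility multiplied by the reference activity coefficient and divided by that blend's coefficient. We can write this as K/γ, with one constant K for the whole series. These predictions fall fifteenfold from driest to wettest, whereas the true values fall tenfold.

We might worry that an unlucky reference measurement would distort everything. But choosing another reference only changes K, multiplying every prediction by the same factor. When we fit measured solubility as a + b(K/γ), the slope changes by the inverse factor, leaving the intercept and fitted values untouched. The choice cancels exactly, and that measurement counts only as one ordinary point in the regression.

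Can a straight line correct the exaggerated range? It can if we leave the intercept free. In arbitrary units, predictions of 15 and 1 map onto measurements of 10 and 1 with a slope of about 0.64 and an intercept of about 0.36. Forcing the line through zero would preserve the fifteenfold range. With eight or more blends, some curvature may remain, and its relative effect will be greatest at the wet end, but this modest mismatch gives us little reason to expect a bad fit.

We also inherit any systematic measurement error, such as incomplete saturation after 30 minutes. With excess powder well mixed in these mobile solvents, that is probably small, and a uniform shortfall would lower the values without changing their ratio.

So our table should show a roughly tenfold decline, on the measured solubility scale. Its values are smoothed measurements: their level and range depend on all the measurements in that solvent system, while the relative COSMO-RS values of 1/γ set the shape between compositions. They do not depend on which blend we chose as the reference.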